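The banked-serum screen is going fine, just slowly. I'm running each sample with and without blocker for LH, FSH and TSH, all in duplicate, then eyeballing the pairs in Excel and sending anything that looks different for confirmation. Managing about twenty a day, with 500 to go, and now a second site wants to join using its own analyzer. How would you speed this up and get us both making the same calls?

I'd switch to single measurements and let a shared rule pick the samples to repeat. That halves the testing, and your existing duplicates will show whether precision is good enough.

1. Set cutoffs for each analyte from the treated/untreated log ratios of at least 40 to 50 unaffected samples. The median ±3 robust SDs is a reasonable start. Also require a minimum absolute change, so that noise at low concentrations doesn't trigger flags.
2. Have the second site derive its own cutoffs the same way, since blocker effects depend on the assay. Flag rises separately, because the blocker itself can cause them. If either site uses a Beckman Access/DxI, blocking tubes can falsely raise LH severalfold in some sera, so check those pairs on another manufacturer's platform and count a rise confined to Beckman as a likely tube artifact.
3. Batch 40 to 50 barcoded samples, using one treated aliquot for all three tests where volume allows. Run each pair together, with a negative control and ideally a known positive per batch.
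4. Export results into one locked Excel template that returns negative, repeat or unevaluable. Repeat flagged pairs in duplicate and send only reproducible changes for confirmation.
5. Agree on blocker lot, volume, incubation and confirmation method, then exchange 20 to 30 blinded samples, including positives. Some disagreement will be real, because interference varies between analyzers.

Rescore your completed samples under the same rule, using the first replicate. Doing that before you switch also shows whether single measurements would have missed any confirmed cases.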